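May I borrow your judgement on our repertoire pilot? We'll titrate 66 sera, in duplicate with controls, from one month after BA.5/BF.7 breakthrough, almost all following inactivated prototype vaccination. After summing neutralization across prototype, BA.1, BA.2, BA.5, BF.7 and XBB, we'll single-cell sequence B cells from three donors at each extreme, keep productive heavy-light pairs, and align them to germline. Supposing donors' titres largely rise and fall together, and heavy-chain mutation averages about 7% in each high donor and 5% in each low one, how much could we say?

My first thought is that including XBB, which these donors probably never encountered, could change who counts as extreme. But its titres are probably, very roughly, a tenth or less of those against prototype, so it adds little to the sum. With titres rising and falling together, changing the panel might swap neighbours but would hardly exchange high and low donors, provided the strongest sera are diluted to endpoint.

Next I compare sizes. Across roughly 300 heavy-chain variable bases, 7% versus 5% means about 21 versus 15 mutations, well beyond ordinary consensus sequencing error. Without antigen sorting, though, spike-specific cells probably make up around 1% or less, too few to create that gap. It would mostly reflect the wider repertoire, including its balance of naive and memory cells. Six extra mutations would also more plausibly reflect older history than one month's maturation.

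I would say that the three high neutralizers consistently had more mutated sampled heavy chains than the three low ones. That is a reasonable pilot association, compatible with greater maturation, but it doesn't show that mutation caused stronger or broader neutralization. I would compare within isotypes, then test spike-binding cells before making that link.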